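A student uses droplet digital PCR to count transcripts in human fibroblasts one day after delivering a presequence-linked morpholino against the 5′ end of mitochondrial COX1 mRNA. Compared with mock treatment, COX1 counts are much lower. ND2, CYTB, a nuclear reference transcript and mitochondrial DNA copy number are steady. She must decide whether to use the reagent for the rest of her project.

**1. What would a quick verdict of "off-target damage" get wrong?**

It assumes that a non-cleaving reagent cannot lower its own target. In cultured human cells, a COX1-blocking morpholino can cause rapid, strong and selective mRNA loss. Her steady comparison transcripts and DNA fit that pattern.

**2. How should she validate the reagent?**

She should divide COX1 copies by reference copies, then divide the treated ratio by the mock ratio. Selective loss appears with both nuclear and mitochondrial references. She must confirm silencing by labeling new mitochondrial proteins under emetine. A morpholino binding about 200 nucleotides in should spare both synthesis and RNA. Isolated mitochondria are no substitute for cells, because silencing there leaves RNA unchanged.

**3. Can she assume that any translation block lowers mRNA?**

She cannot. Impaired translation is the proposed cause, but labs disagree, for unknown reasons, on whether ribosome inhibitors decrease, increase or preserve COX1 mRNA. She can test thiamphenicol in her fibroblasts, measuring synthesis and RNA, although unchanged RNA would not invalidate her morpholino result. Every new target needs its own measurement.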